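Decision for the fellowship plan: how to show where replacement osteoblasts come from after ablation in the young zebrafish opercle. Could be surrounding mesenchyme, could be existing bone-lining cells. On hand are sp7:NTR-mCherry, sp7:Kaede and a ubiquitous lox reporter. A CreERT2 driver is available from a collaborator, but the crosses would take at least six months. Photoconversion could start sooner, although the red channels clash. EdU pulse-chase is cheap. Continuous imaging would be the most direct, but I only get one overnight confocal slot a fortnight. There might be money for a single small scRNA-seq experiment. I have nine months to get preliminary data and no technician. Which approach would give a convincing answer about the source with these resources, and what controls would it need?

I'd use Kaede photoconversion, backed by a few overnight movies. It tests whether replacements come from surviving sp7-positive cells, although a mesenchymal origin needs positive evidence from imaging or Cre.

Spend the first month checking that lining cells express Kaede and that you can spectrally separate converted Kaede (about 580 nm) from mCherry (610 nm), using single-colour fish. Then convert the opercle at 405 nm just before ablation, and image 10 to 15 fish per group across three clutches, timing early recovery for your slot. Survivors' descendants should retain red Kaede, while newly differentiated cells have only green. If separation fails, laser-ablate in Kaede-only fish, accepting that the injury differs.

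Include converted, unablated fish for label persistence, unconverted, ablated fish for mCherry and debris background, and drug-treated NTR-negative siblings for toxicity. Confirm complete conversion, count survivors at washout and two days later, and shield fish from stray light. Read out within two or three days, because division dilutes the label.

In a growing opercle, immature osteoblasts that switch on sp7 after washout may escape ablation and mimic recruited progenitors, since both have only green Kaede. Check how many such cells your unablated controls add. If they are common, pilot a later ablation, ideally once EdU shows proliferation slowing.

Use the movies to see where new cells first appear. EdU adds where proliferation happens, but can't establish origin. Skip scRNA-seq, which would only suggest lineage.

If the CreERT2 driver is specific to one candidate population, start crossing now as the fellowship's definitive test, with no-tamoxifen controls. It becomes the main approach if lining cells prove sp7-negative.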